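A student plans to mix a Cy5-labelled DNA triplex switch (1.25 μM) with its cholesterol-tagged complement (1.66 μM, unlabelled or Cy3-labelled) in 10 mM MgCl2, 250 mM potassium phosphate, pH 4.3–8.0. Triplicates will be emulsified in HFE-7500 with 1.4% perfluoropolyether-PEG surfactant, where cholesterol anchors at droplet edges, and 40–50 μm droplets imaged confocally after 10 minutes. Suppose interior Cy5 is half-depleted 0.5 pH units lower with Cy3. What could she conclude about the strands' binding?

Fluorescent binding assays assume that the label is a passive reporter. That works well for stable duplexes, whose binding energy dwarfs any contribution from a dye. A triplex switch near its midpoint lacks that margin, because the acid-stabilised fold and binding to the complement are finely balanced. Cyanine dyes can stack on bases and associate with each other, so Cy3 could plausibly tip the balance. A shift of 0.5 pH units corresponds to roughly 3 kJ/mol per proton released, a reasonable scale for such contacts.

One possible artefact is energy transfer between Cy3 and Cy5. However, this requires the dyes to be within a few nanometres, which occurs mainly in complexes at the droplet edge. Directly excited interior Cy5 mostly reports free switch, so energy transfer should barely move its midpoint.

The droplet readout also relies on the interface collecting complexes promptly and without saturating. Diffusion across these droplets takes seconds, and micromolar hybridisation is normally fast, although triplex opening may slow it. Complete anchoring would leave roughly 130 nm² per cholesterol strand, which is adequate room for short DNA. Cholesterol should dominate anchoring in both versions, making a large Cy3 effect on capture unlikely.

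Magnesium complexation by concentrated phosphate could alter duplex stability and the absolute midpoint. Both versions experience the same buffer at each pH, however, so this would not itself separate their curves.

She could reasonably conclude that Cy3 on the complement favours binding to the Cy5 switch relative to the free triplex, allowing recruitment under conditions about 0.5 pH units more acidic. The label therefore changes the system it reports on. This is an apparent midpoint shift for these constructs at ten minutes, and it does not by itself give a dissociation constant or distinguish dye–dye from dye–DNA contacts.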